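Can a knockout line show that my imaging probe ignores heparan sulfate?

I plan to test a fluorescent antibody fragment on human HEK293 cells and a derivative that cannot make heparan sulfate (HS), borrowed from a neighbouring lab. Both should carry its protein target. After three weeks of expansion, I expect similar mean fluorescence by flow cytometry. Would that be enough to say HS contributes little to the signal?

You would also need to show that the knockout culture lacks HS when you use it. Similar means are just what you would get if most of its cells made HS.

Takeover by HS-positive cells within weeks, despite low passage, is known from one stock of the hamster line pgsB-618. That doesn't establish a problem in your human line, but it is a good reason to look. If 90% of your control cells bound like the parent, you would see only 10% of the real difference in means.

On the day of the probe experiment, stain both lines with an anti-HS antibody, giving them an hour to recover if you use trypsin. Exclude dead cells with a viability dye and set background with a secondary-only tube. The parent should be positive, and the entire knockout histogram should be negative.

Should you find a positive population, get a verified stock, or plate 0.5–1 cell per well and screen about twenty single colonies for a negative clone. Make your claim about the probe only after the control passes.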